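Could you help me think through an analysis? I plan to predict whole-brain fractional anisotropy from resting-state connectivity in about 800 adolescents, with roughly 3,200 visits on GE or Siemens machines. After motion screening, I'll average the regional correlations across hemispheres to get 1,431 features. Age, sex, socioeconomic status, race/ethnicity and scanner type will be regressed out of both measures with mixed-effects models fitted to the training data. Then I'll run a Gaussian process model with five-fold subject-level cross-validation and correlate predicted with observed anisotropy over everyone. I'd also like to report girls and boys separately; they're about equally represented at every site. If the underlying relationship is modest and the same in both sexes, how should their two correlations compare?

The first thing I'd consider is scanner signal surviving the correction. Regressing out scanner type removes average offsets, but it can leave differences in variance, or between sites using the same manufacturer. If these affect both connectivity and anisotropy, the model can earn some accuracy from them, and subject-level folds won't prevent that. To separate your two correlations, though, the artefact would have to act quite differently in girls and boys. They are about equally represented at every site, so any inflation should be shared. It bears on how much of the overall accuracy is biological, which you can check within sites, but it gives little reason to expect a sex gap.

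I'd also consider unequal measurement quality. Boys may move somewhat more, which could add noise or create a shared artefact in the two measures. However, attenuation goes with the square root of reliability, so even a drop in anisotropy reliability from 0.8 to 0.7 would only take a correlation of 0.30 to about 0.28. After motion screening, I would expect a difference of that order at most.

Splitting by sex could also lower both correlations if the pooled figure relied on an average difference between girls and boys. You have already regressed sex out of both measures using the training data, so little of that should remain.

You should therefore see about the same correlation in girls and boys, with both close to the pooled value. Halving the evaluation sample widens the intervals without systematically lowering the correlation, since the same models generate the predictions. With about 400 participants per sex, the standard error is roughly 0.04 to 0.05 for each correlation and 0.06 to 0.07 for their difference, so a result such as 0.27 versus 0.33 would be unremarkable. Report the difference with an interval bootstrapped over participants, keeping their visits together.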